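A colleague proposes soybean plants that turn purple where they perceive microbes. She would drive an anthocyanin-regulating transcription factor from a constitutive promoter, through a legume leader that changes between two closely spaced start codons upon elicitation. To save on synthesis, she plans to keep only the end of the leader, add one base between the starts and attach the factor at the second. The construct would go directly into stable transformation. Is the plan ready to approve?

The plan needs a revised junction and a short pilot, because it risks plants that colour without elicitation. With the Arabidopsis PI4KIII β1 leader, a frameshift alone allows resting expression in agroinfiltrated Nicotiana benthamiana. The leading explanation is that a share of ribosomes fail to recognize the first start. A strong Kozak context and a spacer, used together with the frameshift, make that leader tight and inducible in stable Arabidopsis. For a legume leader in soybean, the same combination is an inexpensive precaution whose benefit she should check.

I recommend these changes.

1. Restore the full leader. The last 86 nucleotides of the Arabidopsis leader cannot switch on their own, and trimming hers could likewise discard something essential.
2. Place a strong Kozak context immediately upstream of the first start, such as an adenine-rich one with a purine at −3.
3. Insert five histidine codons between the starts, along with the frameshift. One thymine suits a native gap of three bases, giving 19 in total. She should count her own gap and ensure that the final length is not a multiple of three.
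4. Begin the factor at the second start. Read through the junction for unintended starts and for stops in the first start's frame ahead of the coding sequence.
5. Make four luciferase versions with an identical frameshift: no further change, context only, 15-nucleotide spacer only, and both additions. Compare them in replicated dual-luciferase assays in soybean tissue, with and without elicitor, considering both resting output and induction.
6. Make the final assessment in stable soybean, since even the combined Arabidopsis cassette can leave resting protein in a transient assay. Immunoblot mock and elicited samples, and verify that the factor increases while its transcript does not.

If a simpler version has negligible background and responds well, she should use it. Approve the pilot now, with the combined junction as the default, and hold transformation until it is read.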